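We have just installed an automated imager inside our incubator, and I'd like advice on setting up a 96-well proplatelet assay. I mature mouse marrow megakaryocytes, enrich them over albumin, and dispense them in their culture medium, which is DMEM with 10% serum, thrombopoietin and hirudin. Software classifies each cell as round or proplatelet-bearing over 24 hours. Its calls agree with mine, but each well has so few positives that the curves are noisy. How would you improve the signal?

Dispense the enriched cells in serum-free medium. Imaging extra fields would reduce counting noise, but the responding fraction would remain low in serum. Proplatelet formation is largely confined to G1, and depriving mature cells of serum appears to stop them at that stage, so more become positive within a day.

1. Start with three to four days of growth in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. The cells must cycle to build ploidy, so don't withdraw serum yet.
2. Have warm, serum-free DMEM ready before running the albumin gradient. Wash the recovered cells gently in it, resuspend them and dispense at once. Hirudin can be left out, because starved marrow cells respond without this otherwise usual requirement.
3. Put part of each preparation into complete medium on the same plate, with thrombopoietin matched. The evidence comes from a single group and results from others vary, so establish your own gain with at least three independent preparations.
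4. Use leftover serum-free wells to try hirudin and thrombopoietin separately. Whether thrombopoietin contributes during the assay remains unresolved.
5. Schedule hourly scans for 24 hours and export 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.
6. Export both underlying counts and finish with a viability stain. If round cells die or go undetected, the curve will climb without any real improvement.
7. Recheck the classifier by eye, because starved cells carry more tips and those tips are smaller. Verify that its positives have beaded, tubulin-rich extensions.
8. Fix wells on companion plates at three hours to look for increased cyclin D1, and at four hours to look for more frequent clustering of pericentrin-positive centrosomes. Don't expect Ki67 to disappear, as it can increase.

If you later screen for stimulants, keep serum-containing wells in the layout, since starvation could hide their effects.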